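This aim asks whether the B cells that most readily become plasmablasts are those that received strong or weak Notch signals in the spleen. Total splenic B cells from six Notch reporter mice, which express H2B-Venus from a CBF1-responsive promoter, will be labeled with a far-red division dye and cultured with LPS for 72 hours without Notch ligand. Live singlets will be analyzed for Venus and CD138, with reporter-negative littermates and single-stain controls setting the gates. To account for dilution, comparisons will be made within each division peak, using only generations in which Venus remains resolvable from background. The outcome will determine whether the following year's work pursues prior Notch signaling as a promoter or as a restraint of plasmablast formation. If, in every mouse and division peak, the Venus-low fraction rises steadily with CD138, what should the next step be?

A trend that holds in all six mice is unlikely to be chance, and comparing within division peaks removes the obvious problem that cells which divide more have less Venus. Single-stain controls address spillover, while the restriction to resolvable generations keeps me clear of background. I would believe the association. What it says about Notch depends on whether Venus at 72 hours still ranks cells as it did in the spleen.

That requires Venus to survive equally well whatever a cell becomes. H2B fusions are long-lived in many cells, but a developing plasmablast is remodeling its chromatin and overhauling protein synthesis and degradation. It could evict and destroy tagged histone without dividing. It could also shut off residual reporter transcription while its undifferentiated neighbors keep making Venus. The division dye would register neither change, and leaving out ligand prevents neither.

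Suppose, then, that initially bright cells differentiate best and lose Venus as they do so. Within every peak, the cells with the most CD138 would have lost the most, and the Venus-low fraction would rise steadily in every mouse. That is exactly the pattern I would also get if weak prior signaling favored differentiation. I have reason to take the reversal seriously, since marginal zone B cells depend on Notch2 and are especially quick to become plasmablasts in LPS. I could spend a year studying restraint when the best responders had received the strongest signal.

More endpoint measurements cannot separate these histories, so I need to fix each cell's starting category before differentiation can alter it. I suspect that the bright cells will respond better, though I am much surer of the ambiguity than of that prediction.

Before choosing the year's direction, I will sort fresh B cells into Venus-high and Venus-low fractions, label them with the dye, and culture them separately with LPS, measuring CD138 and Venus by division. I will sort within the follicular and marginal zone subsets, so that subset identity does not stand in for signal strength.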